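Why should it matter whether cells are attached when they are treated? C2C12 muscle precursors transfected in suspension with the polymer GenJet make few fibres, and adding more cells doesn't help. An attached layer does much better. Possibly detachment and concentrated polymer together stress cells that need contact to fuse. More generally, freeing cells for a treatment can compromise what they do next.

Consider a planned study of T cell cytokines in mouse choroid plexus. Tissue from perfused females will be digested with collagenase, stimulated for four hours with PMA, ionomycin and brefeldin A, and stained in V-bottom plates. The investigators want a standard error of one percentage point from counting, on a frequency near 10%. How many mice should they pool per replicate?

The calculation depends on how many cells survive a strong treatment just after being torn from their surroundings, and that is partly a property of the protocol. Digestion corresponds to detaching the precursors, and the stimulants to the polymer. T cells need not fuse, so the comparison only raises a suspicion. If it holds, the yield per mouse will be needlessly low and animals will be wasted. Pooling would not correct any selective death, either.

In neighbouring mouse dura, stimulating intact tissue before digestion is reported to preserve viability substantially better. The observation is unquantified and may not carry over, so a pilot should precede the calculation. Give whole plexuses 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A for four hours at 37°C, then digest, and treat matched samples in the opposite order. Compare absolute live T cell counts and cytokine signal above a brefeldin-only control. The desired precision takes 900 live T cells, so divide 900 by the yield per mouse under the better order and round up.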